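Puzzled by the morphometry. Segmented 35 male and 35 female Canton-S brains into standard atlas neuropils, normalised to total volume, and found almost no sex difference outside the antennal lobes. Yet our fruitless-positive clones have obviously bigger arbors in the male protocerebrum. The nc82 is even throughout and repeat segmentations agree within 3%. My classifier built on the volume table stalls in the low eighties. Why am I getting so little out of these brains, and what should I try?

Your measurements are probably right, but atlas neuropils are too coarse. The strongest sex differences cross their borders: the arch above the central complex, the ring around the mushroom body peduncle and the lateral junction where they meet. Even a 40% enlargement in 5% of a neuropil changes its volume by only 2%. Low eighties is plausible from that table, and a fancier classifier is unlikely to help.

These regions and the pars intercerebralis region at the dorsal midline are visibly larger in males in raw nc82. Learn them on a few brains at matching depths, then score the rest blind. With staining like yours, expect close to 100%.

For an automated classifier, I'd reuse the stacks for deformation-based morphometry:

1. Register all 70 brains to one mixed-sex template, such as JRC2018 unisex, with CMTK or ANTs, and inspect each alignment.
2. Calculate log Jacobian maps of local volume, excluding the affine component to remove overall size, and smooth by a few microns.
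3. Compare sexes voxel by voxel with permutation-based correction, accounting for staining batch.
4. Overlay your registered clones. Expect differences in the arch, ring and junction, and use DA1 as a positive control.
5. Classify by total volume within the male-enlarged mask, or train a regularised linear classifier on the maps, selecting voxels inside each cross-validation fold to avoid inflating accuracy.

You can also make a mask from your clones and compare its volume between sexes in the registered Canton-S brains. If that shows little despite good registration, measure the labelled arbors directly, as an arbor can grow without expanding the neuropil.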